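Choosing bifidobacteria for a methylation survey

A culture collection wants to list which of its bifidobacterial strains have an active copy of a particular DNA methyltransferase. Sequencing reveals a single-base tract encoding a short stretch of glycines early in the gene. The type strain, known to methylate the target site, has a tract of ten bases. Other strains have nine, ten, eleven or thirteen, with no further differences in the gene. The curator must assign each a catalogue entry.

The thirteen-base allele encodes one extra glycine. Although the frame survives, a single added residue can disable an enzyme, so enter this allele as "in frame, function unresolved". Predict ten ON, and nine and eleven OFF. Evidence for such sensitivity is limited to one enzyme, so thirteen cannot be presumed inactive either. Measure methylation in several independent thirteen-base strains beside active and frameshifted controls, confirming tract length in those cultures. List the allele as ON if methylation is consistently present, or OFF if it is consistently undetectable.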